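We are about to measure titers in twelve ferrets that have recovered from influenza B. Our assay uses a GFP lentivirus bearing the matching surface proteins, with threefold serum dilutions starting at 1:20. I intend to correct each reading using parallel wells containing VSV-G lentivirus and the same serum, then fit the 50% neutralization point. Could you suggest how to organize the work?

Each point on your curve will come from two infections: the fraction of test signal surviving in serum, divided by the fraction of control signal surviving. If serum halves both, the quotient is 1 and you see no neutralization. That matters here because sera from ferrets infected with influenza have been described as inhibiting VSV-G lentivirus, while leaving the RdPro-enveloped version unaffected.

Spend your first plate on the control alone. RdPro is the one to try if you have it, although it is not guaranteed to do better. Otherwise, test your VSV-G before producing a new stock.

Take three of the twelve sera through your full preparation, then run duplicate dilutions from 1:20 beside wells without serum. Plot the percentage of GFP-positive cells relative to those wells. A level line means you can keep the control. A dip means you should repeat with the other envelope. If both dip, look at cell viability and drop the correction.

Once one envelope gives a level line, use it to titer all twelve animals.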